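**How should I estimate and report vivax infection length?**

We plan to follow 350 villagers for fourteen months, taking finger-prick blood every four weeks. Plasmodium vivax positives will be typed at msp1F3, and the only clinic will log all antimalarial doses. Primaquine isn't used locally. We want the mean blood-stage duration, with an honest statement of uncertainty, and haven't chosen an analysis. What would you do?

**Best answer**

Treatment cutting infections short is the usual concern, but your clinic log lets you allow for that.

The harder problem is that your label cannot distinguish something that stayed from something that left and returned. Whenever such records have gaps, several histories fit them, and the model's preferences help decide among them.

Here a relapse can carry the original msp1F3 allele, so one 90-day infection can pass for three 30-day episodes. You might expect mistakes in both directions, but single-locus models with constant relapse rates and detectability tend to split. Both duration and time to relapse come out too short, suggesting rapid turnover where infections may really persist.

Fit the hidden infection histories by MCMC, with Weibull durations, a detection probability, and rates of acquisition, relapse and liver clearance, allowing for treatment and prophylaxis. Then simulate your four-weekly design, including true durations several times your estimate. Refit with unchanged priors and plot estimated against true values. Unless the long durations are recovered, report your figure as a probable lower bound, and say that the true mean may lie well above the upper credible limit.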